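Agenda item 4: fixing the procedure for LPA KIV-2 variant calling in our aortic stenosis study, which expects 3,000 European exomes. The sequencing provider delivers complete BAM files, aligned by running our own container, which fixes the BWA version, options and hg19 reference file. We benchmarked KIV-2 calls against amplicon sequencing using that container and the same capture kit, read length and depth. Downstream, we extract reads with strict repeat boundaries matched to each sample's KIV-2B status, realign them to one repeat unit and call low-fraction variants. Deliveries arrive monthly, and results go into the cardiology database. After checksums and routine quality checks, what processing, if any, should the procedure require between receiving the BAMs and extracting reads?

It helps to follow a benchmark sample and a study sample from DNA to extraction and look for a point where their paths separate. KIV-2 is present in many nearly identical copies, so the aligner often has several equally good places to put a read. Because we collect reads by their coordinates, a change in those placements could change which reads we collect, and so shift a low-fraction call.

That would be a good reason to realign BAMs made with someone else's pipeline. Here, however, the provider runs our container, with the same BWA version, options and reference file used in the benchmark. The capture kit, read length and depth also match. Converting back to FASTQ and aligning again would repeat the same calculation 3,000 times, at most reshuffling some ties between equivalent positions. Monthly delivery does not alter this, since the container stays fixed.

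Next, consider whether anything is lost on the way. Reads from this repeat often have a mapping quality of zero, and a provider who filtered them out would remove much of our signal. These BAMs are complete, so those reads are there, and the checksums confirm that the files arrived intact.

Finally, the two sets could share an error. The hg19 reference holds only a few repeat copies, and similar sequence in neighboring kringles can masquerade as variants. The boundaries matched to KIV-2B status and the realignment to one unit are there to handle this. The comparison with amplicon sequencing also tested the calls against data that do not depend on exome capture or this extraction. Adding a filter or changing the reference now would take us away from the method we tested.

The procedure should require no further processing. Once checksums and routine quality checks pass, extract reads directly from the delivered BAMs and continue as benchmarked. I am confident in this, because the study files are produced the same way as the validated ones.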